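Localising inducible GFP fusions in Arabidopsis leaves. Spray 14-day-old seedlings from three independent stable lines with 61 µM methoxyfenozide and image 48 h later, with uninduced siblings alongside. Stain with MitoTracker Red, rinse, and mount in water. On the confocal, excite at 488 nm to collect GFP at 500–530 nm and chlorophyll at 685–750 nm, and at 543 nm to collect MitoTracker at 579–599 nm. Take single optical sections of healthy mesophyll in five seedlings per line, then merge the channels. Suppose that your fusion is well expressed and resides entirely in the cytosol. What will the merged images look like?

I'll start with the cell I'm sectioning. A mature mesophyll cell is mostly vacuole, so its cytosol is a thin layer against the wall, wrapped around chloroplasts and mitochondria. Could anything in the preparation make that look like organelle targeting?

My first worry is bleed-through, since chlorophyll absorbs at 488 nm and is very bright. But it emits mainly above 650 nm, and MitoTracker Red is weakly excited at 488 nm and emits essentially nothing at 500–530 nm. Either would have to rival well-expressed GFP in that window to mislead me, which is unlikely. The uninduced siblings, stained and imaged at identical settings, will show the actual background.

Next I wonder what else the treatments do. Methoxyfenozide acts on the introduced ecdysone receptor, and I expect neither visible fluorescence nor appreciable injury at this dose. MitoTracker and its solvent can stress cells, but brief, dilute staining shouldn't relocate a cytosolic protein. Rinsing and mounting in water keep walled cells turgid, while coverslip pressure can cause damage and green autofluorescence, which choosing healthy cells largely avoids. The cuticle may make mitochondrial staining patchy, but that leaves the GFP pattern unchanged.

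Finally, I consider resolution. Mitochondria are about as small as the optical section is thick, so surrounding GFP can give them yellowish edges. To mimic targeting, though, the green would have to concentrate in those spots, whereas here it will continue smoothly past them.

So I expect a thin green rim around each cell's large dark vacuole, with thicker pockets between organelles and occasional strands crossing the vacuole. Chloroplasts will be chlorophyll-coloured ovals outlined in green, appearing as holes in the GFP channel, and mitochondria will be separate small red dots or rods. A strictly cytosolic fusion will outline the nucleus without filling it. Uninduced siblings will show the organelle signals with little or no green.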